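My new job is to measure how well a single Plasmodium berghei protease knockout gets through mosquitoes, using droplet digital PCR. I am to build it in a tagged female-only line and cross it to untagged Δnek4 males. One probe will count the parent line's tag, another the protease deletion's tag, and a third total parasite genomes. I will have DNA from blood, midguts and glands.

If the protease tag declines against total genomes, I could wrongly blame the protease for damage the sterility mutation does after fertilization. Droplets share this problem with sequencing. I will calculate background copies / (background + target copies) for each replicate and stage, expecting 50%. Δmap2 tends to meet that in blood, then slip and swing in oocysts and sporozoites, so I will build in Δhap2. That preference is lightly tested, so I will first pilot it with a neutral target tag through to glands, and change parent if the share sags or grows erratic.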